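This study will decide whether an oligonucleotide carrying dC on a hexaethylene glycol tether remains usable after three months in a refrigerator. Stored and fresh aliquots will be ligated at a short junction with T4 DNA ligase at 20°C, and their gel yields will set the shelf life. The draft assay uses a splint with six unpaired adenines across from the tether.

The splint will be redesigned before shelf life is assessed. Six adenines give roughly 10 to 40 times less product than six thymidines, so even fresh material would look poor and deterioration would be hard to measure.

All aliquots will instead receive a two-thymidine spacer, a slight excess of ligase and at most 33 µM ATP for six hours, with mismatched splints as controls. Yield will be product divided by the sum of substrate, adenylate and product. We will judge stored material against fresh material, which should reach about 90%.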